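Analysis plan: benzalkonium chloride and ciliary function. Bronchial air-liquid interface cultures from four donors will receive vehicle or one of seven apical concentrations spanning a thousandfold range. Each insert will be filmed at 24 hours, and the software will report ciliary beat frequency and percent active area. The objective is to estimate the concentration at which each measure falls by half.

Tissue survival will determine which inserts are fitted. An active area threshold is insufficient because both video measures derive from pixel fluctuations and can rebound together in largely dead cultures. Every filmed insert will undergo resazurin testing, with viability calculated as 100 × (sample − blank)/(vehicle − blank) within donor and run. Inserts below 50% that also show high lactate dehydrogenase release, barrier collapse or histological cell loss will be omitted from both fits and reported as cytotoxic. This cutoff is unvalidated, so we will check it against pilot histology before locking it.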